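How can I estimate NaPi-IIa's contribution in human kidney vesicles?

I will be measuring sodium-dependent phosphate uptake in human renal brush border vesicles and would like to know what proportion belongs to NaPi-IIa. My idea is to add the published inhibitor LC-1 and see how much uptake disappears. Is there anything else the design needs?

Add a parallel arm with NaPi-IIa-selective BAY-767. LC-1 inhibits all three SLC34 transporters and blocks about 20–40 percentage points more uptake than BAY-767 in human kidney vesicles, so it probably exaggerates NaPi-IIa's contribution.

Test each compound at 100 µM against vehicle, all in 1% DMSO, and express inhibition as a percentage of vehicle sodium-dependent uptake. These human estimates await independent confirmation. Report both, with LC-1 estimating total SLC34 activity and BAY-767, assuming it remains selective at that dose, giving a minimum for NaPi-IIa.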